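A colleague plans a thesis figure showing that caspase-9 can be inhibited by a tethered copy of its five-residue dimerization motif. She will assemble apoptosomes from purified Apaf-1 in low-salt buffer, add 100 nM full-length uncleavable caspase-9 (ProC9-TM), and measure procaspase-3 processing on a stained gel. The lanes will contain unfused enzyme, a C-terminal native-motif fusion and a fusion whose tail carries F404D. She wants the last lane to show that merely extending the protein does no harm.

The last lane needs a different construct. F404D looks like a safe choice because, within caspase-9's own motif, it disrupts self-association and eliminates activity. In a tail, however, it inhibits ProC9-TM on apoptosomes as completely as the native motif does. Her gel would show unprocessed substrate for both fusions, and an examiner could mistake a sequence-dependent block for an artifact of tagging.

A scrambled tail makes the point she intends. At 100 nM ProC9-TM on purified apoptosomes, it leaves processing at the unfused level. She should revise the work as follows.

1. Rearrange the five residues of the native motif. Start from the native version, so that the composition is preserved and the mutant's extra aspartate is absent.
2. Fuse the scramble to the C terminus through exactly the linker used for the native tail. A flexible six-residue glycine-serine linker is suitable.
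3. Purify and quantify the unfused, native-tail and scrambled-tail proteins in the same way.
4. Assay each at 100 nM in parallel, with a shared apoptosome preparation, buffer, substrate stock and incubation time.
5. Compare the fraction of procaspase-3 processed. The native tail should suppress processing, and her scramble should match the unfused enzyme.
6. Repeat these three reactions for any later figure that uses another enzyme form, activator or buffer.

Two arguments for keeping the original design should be resisted. The F404D tail does spare cleaved caspase-9, but that result doesn't carry over to her form. Nor will ProC9-TM's greater readiness to dimerize in solution protect it, since it is the very form that the mutant tail inhibits.

Residual binding to the enzyme's intact motif is a likely reason for that inhibition, though it remains unproven, and her figure doesn't depend on it. She should proceed with the scrambled fusion in the control lane.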